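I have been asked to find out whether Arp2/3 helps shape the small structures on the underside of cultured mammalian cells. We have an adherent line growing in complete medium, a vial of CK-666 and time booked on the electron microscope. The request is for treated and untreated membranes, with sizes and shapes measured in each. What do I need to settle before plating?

The medium matters most. With 2–10% serum present, plenty of branched actin outlasts the drug, and I could wrongly dismiss Arp2/3. I'll drop to 0.1% serum for about 18 hours, then apply 200 µM CK-666 for 4 hours, still at 0.1%. Starvation can alter membrane structures too, so my baseline must be equally starved cells given DMSO. Before measuring shapes, I'll count how many structures touch branched networks in each group's micrographs. If those networks are still common after treatment, finding no difference settles nothing.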